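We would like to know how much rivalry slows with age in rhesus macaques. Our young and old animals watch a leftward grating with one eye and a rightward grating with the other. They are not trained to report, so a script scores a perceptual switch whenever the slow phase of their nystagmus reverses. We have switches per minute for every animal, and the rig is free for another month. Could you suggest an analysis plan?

Spend some of that month calibrating the script. Steady false detections combined with proportional misses would overcount slow animals and undercount fast ones, making the age effect look too small.

1. Show every animal physical motion reversals at known rates, from slower to faster than its apparent rivalry rate.
2. Plot detected rate M against true rate T, and fit M = hT + f. Here h is the fraction caught and f is false detections per minute. A high correlation does not establish that h is near one.
3. Compare h, f, blinks and tracking loss between ages. Extra false detections in the faster group could exaggerate the gap.
4. If errors are shared, divide the measured age difference by h. Otherwise, correct each group with its own T = (M − f)/h.
5. Bootstrap animals through calibration and comparison, and report raw and corrected values.

Evidence for this compression is limited, so let your own plot decide whether it holds in macaques. Physical reversals may also be easier to detect than perceptual ones, which you should acknowledge.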